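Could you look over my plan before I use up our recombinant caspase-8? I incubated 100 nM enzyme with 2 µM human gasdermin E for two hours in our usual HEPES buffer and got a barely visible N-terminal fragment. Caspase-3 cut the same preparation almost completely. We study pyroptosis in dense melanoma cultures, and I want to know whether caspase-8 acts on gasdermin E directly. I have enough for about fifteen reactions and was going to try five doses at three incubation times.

Spend the protein on a pH comparison first. Caspase-8 cuts gasdermin E weakly near pH 7.4 but markedly better at 6.5. Dying cells can acidify, so a dose series in your usual buffer could underestimate their cleavage.

Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Adjust portions to pH 7.4, 7.0 and 6.5 at 37 °C. Keep your protein concentrations, run each pH with and without enzyme, and sample at 0, 30 and 120 minutes. At 6.5, include a caspase-inhibitor tube and a D270A substrate tube, both of which should lack the fragment. At both extremes, test caspase-8 on Bid and caspase-3 on gasdermin E. Compare fractions cleaved on one gel.

Then measure intracellular pH in your treated cultures and match the assay to it. Deplete each caspase separately, since both cut at Asp270 and give identical bands. Caspase-8 appears to bypass caspase-3 in acidified cells, but the evidence is thin, so let your depletions decide and report the pH tested.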